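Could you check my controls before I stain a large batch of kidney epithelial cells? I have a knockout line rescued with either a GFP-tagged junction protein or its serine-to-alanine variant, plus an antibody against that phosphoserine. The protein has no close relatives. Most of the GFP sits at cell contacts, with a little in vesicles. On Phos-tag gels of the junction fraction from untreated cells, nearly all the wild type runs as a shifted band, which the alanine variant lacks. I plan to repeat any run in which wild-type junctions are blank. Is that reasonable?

Yes, use untreated wild type as your positive control and the alanine line as your negative.

That rule causes trouble when phosphorylation accompanies departure from a membrane. The bright GFP pool is then mostly unmodified, and the antibody's target is a fleeting population elsewhere. You would have to trap that population to see it, or demonstrate detection with an aspartate mimic that the antibody recognizes.

Your gel rules this situation out. You examined the junction fraction itself, from untreated cells, and nearly all of it carries a shift that depends on your serine. The abundant pool is the phosphorylated pool, so you can proceed as planned.

1. Fix and stain wild-type, alanine and knockout cells together, with phosphatase inhibitors present.
2. Image them at identical settings, outline junctions using GFP or a junction marker, and measure antibody intensity there.
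3. Set the cutoff from these controls over independent runs.
4. Accept runs in which wild-type junctions clearly exceed both negatives.

If those junctions are blank, check fixation, permeabilization and the antibody, and repeat the run.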